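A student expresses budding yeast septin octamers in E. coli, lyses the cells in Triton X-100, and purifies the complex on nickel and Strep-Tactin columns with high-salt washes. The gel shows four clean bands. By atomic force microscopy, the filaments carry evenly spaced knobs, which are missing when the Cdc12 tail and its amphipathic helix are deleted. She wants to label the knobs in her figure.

**How can such images arise?** The tail may form a knob itself, or it may hold bacterial lipid, which can apparently survive detergent lysis, salt and two columns. Cargo repeats wherever its binding site repeats.

**Does the deletion identify the knobs?** No. Removing the tail also removes whatever it carries.

**What should she do before labeling them?** She should extract both constructs and a buffer blank with chloroform and methanol, then test for phospholipids and detergent by mass spectrometry. Sensitive negative assays and a fixed, tail-sized knob volume would favor protein.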